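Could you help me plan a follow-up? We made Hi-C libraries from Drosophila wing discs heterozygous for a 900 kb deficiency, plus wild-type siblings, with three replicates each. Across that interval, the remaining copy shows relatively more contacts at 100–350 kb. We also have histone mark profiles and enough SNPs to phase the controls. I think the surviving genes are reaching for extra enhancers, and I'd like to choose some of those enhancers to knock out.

The natural first move is to extract one haplotype's cis reads from the controls and match coverage. However, those reads came from a chromosome that folded alongside its homolog. Your remaining copy has no partner there, which may make it more flexible and increase distant contacts without any regulatory change.

Before choosing enhancers, I would do the following.

1. Equalize raw cis counts for the interval, balance the maps, and fit log median contact against log separation over the linear part of 50–375 kb in each replicate.
2. Build a polymer model with wild-type chromatin states. Tether homologs at roughly all active, 75% of Polycomb and half of other beads.
3. Delete the interval from one copy, keep the flanks paired and the states unchanged, and rerun the dynamics. Refolding is the essential step.
4. Compare simulated and measured slope shifts by state. Flattening that includes inactive chromatin is consistent with lost pairing.

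Prioritize reproducible contacts that exceed this unpaired expectation. Keep the ranking provisional, since the prediction comes from a whole-chromosome model and is untested for short deficiencies.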